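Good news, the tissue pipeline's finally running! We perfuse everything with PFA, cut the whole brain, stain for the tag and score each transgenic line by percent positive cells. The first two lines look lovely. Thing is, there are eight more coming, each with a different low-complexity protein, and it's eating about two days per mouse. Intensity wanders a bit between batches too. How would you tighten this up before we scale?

Before scaling, I'd check that the stain reports each protein fairly. Low-complexity proteins can bury their tags in condensates or aggregates, and PFA can alter their apparent distribution, so a well-expressing line could score as negative. Two lovely lines don't guarantee the next eight, even with the same tag and promoter.

I'd switch to PBS perfusion, fix one hemisphere in 4% PFA for a consistent 24 hours at 4°C and freeze the other. For the first two or three mice per line, compare staining with and without citrate retrieval (pH 6, 95°C, 20 minutes) against a tag dot blot of SDS or urea lysate, including the insoluble material. A strong blot with weak staining suggests masking. Bridge the change using one of your existing lines.

If lysate is positive but sections stay blank, record the line as expressed with unknown localisation instead of zero percent positive. An antibody to the protein itself can fail too, as with long poly(PR) knock-ins, because both stains need enough accessible epitope.

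To save time, stop cutting and staining everything. Pick two or three regions, take four to six atlas-matched sections from each and bank the rest. Embedding several hemispheres per block and counting with DAPI-based detection in QuPath should save the most labour. Keep a sparse whole-brain survey for one mouse per line so you catch unexpected expression.

For the drift, use one antibody lot, fixed incubation times and identical scanner settings. Mix lines across batches, and include a reference brain section and a non-transgenic section in each to set thresholds. If you mainly need to rank expression, let the blot do that and keep histology for cell type and location.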